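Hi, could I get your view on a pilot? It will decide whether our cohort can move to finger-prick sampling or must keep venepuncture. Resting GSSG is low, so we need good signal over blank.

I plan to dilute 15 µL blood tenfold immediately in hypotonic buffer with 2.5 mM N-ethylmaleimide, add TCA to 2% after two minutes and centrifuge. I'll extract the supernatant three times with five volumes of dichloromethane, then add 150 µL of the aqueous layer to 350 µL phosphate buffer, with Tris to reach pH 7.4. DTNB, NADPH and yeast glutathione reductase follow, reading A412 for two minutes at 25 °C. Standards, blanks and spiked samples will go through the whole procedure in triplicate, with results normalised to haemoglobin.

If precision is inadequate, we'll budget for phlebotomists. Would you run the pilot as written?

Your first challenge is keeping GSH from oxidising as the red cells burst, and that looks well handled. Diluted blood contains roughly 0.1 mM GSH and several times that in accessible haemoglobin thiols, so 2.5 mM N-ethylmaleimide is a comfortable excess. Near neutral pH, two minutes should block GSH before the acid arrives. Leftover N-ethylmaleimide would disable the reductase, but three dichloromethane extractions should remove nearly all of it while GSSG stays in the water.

Does the dichloromethane itself stay out of the water, though? It is appreciably soluble, and your aqueous layer becomes nearly a third of the reaction, so the reductase will meet it. Solubility alone cannot predict the harm. Experimental results, though few, suggest that the rate falls by about half, while octanol extraction leaves it nearly intact. Your processed standards would correct the readings, but the lost signal could still make finger-prick samples look too imprecise.

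Switch to 1-octanol before running the pilot. Shake 150 µL of TCA supernatant with 750 µL octanol for two minutes, spin for 30 seconds at 10,000 g and discard the octanol, which is the upper layer. Do this three times, leaving under 1% of the N-ethylmaleimide. Without evaporating, add the aqueous layer to 350 µL of 0.2 M phosphate with 5 µL of 2 M Tris base to reach pH 7.4, then assay as planned. As a check, run a processed 100 nM standard beside one in plain buffer. A much slower slope means inhibition remains and should be traced before you budget for phlebotomists.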